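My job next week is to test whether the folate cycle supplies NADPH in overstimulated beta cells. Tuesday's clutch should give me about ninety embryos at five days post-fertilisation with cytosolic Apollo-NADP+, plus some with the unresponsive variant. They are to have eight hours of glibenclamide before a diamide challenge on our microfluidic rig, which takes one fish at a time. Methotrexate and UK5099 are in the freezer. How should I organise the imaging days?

Everything hangs on when the methotrexate goes in. One shared bath with both drugs would be convenient, but continuous exposure erases the fall in recovery plateau that a final-hour dose produces. The likely explanation is that stress expands the NADP+ pool through NAD kinase, and long methotrexate exposure prevents that expansion. So I want seven hours of stress alone, followed by one hour of stress plus inhibitor.

First, I will put 10 to 15 fish per group into 20 µM glibenclamide, spreading the groups over several days with five-day embryos each time. Starts will be half an hour apart, so that nobody's slot on the rig stretches either exposure.

Second, at each fish's seventh hour I will add 50 µM methotrexate or vehicle. A positive-control group gets 200 µM UK5099 for that hour to block pyruvate cycling. Stress should slow recovery, and UK5099 should slow it further.

Third, I need unstressed fish with and without the hour of methotrexate, where I expect no detectable difference in either readout. The unresponsive sensor should give a flat trace.

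Fourth, at hour eight I will record five minutes of baseline, five minutes in 10 mM diamide and ten minutes of washout. Anisotropy, r, falls as NADP+ rises.

Fifth, I will fit the three phases separately and let recovery end wherever it ends. Forcing it back to baseline would remove the very thing I am looking for. Each fish gives me a plateau shift, r(20 min) − r(5 min), and a time to half of its own recovery.

Last, I will check that the diamide drop is similarly deep and fast in all groups, and compare raw baselines, since subtraction conceals resting differences.

I expect a more negative shift with methotrexate and no detectable change in half-time. I will book the rig around final-hour dosing and judge the folate contribution by the plateau.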